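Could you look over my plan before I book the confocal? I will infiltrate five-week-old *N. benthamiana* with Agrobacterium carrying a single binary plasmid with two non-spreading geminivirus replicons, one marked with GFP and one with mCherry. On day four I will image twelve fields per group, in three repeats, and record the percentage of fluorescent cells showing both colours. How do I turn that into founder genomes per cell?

Keep three separate tallies: green-only (G), red-only (R) and both (B). Linked replicons can contribute very unequally, for unknown reasons. That makes double-positive cells scarcer, so your percentage gives only a lower bound, and assuming equal shares can miss up to about half the founders.

For each repeat, calculate λg = ln(1 + B/R) and λr = ln(1 + B/G). These are workable estimates for independent Poisson founders, though unproven against a known number. Report λg + λr as mean founder number, together with the green share, λg/(λg + λr).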